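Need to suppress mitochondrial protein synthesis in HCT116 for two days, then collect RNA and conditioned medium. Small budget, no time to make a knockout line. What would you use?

I'd use chloramphenicol at 50 µg/ml, going to 100 µg/ml if suppression is incomplete. It is cheap, acts quickly on mitoribosomes and largely spares cytosolic translation. Make a 50 mg/ml stock in ethanol and give the controls the same volume of vehicle.

Seed about 150,000 cells per well in six-well plates and treat the next day, aiming to stay below 80% confluence at harvest. Give both groups 1 mM pyruvate and 50 µg/ml uridine to support growth as respiration falls, since standard McCoy's 5A lacks both. Pyruvate can blunt the integrated stress response, though, so leave it out if that response is what you're studying. Run three independent experiments.

At 24 hours, wash and add fresh medium with drug, then collect at 48 hours. Keep the serum for most ELISAs, but use serum-free medium for proteomics. Spin the medium at 300 g for five minutes and 2,000 g for ten, then freeze aliquots at −80°C. Lyse the same wells directly for RNA, and count a parallel well so you can normalise for slower growth.

Confirm the effect by blotting unboiled lysate for COX1 or COX2 against SDHA. Expect a clear but possibly partial fall, as existing protein has to turn over or dilute out. Mitochondrial mRNA levels won't tell you whether translation stopped.

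Doxycycline at 10 to 30 µg/ml is a cheap alternative, but it inhibits metalloproteinases and affects inflammatory signalling, which complicates secretome work. Linezolid at around 50 to 100 µM is a better second drug for confirming key findings.

If the medium is going onto other cells, remember that it carries chloramphenicol, extra lactate and less glucose. Include drug-containing medium incubated without cells as a control, or exchange the buffer through a 3 kDa filter if you only need the proteins.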